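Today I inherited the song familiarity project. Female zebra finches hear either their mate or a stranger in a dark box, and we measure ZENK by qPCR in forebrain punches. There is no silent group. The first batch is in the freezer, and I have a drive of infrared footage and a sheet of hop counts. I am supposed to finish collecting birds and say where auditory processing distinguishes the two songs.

Those hop counts must decide which samples I compare. Either song might provoke more hopping, which itself induces ZENK and could pass for auditory selectivity. Before running plates, I will set a stillness cutoff from resting birds and apply it blind to both groups, covering the session and preceding hour. Only awake, quiet, still females enter the main comparison, with movers reported separately. To keep n per group, I need about n/p, where p is the fraction qualifying. Losing half is only a rough guess, so I will estimate p from the footage.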